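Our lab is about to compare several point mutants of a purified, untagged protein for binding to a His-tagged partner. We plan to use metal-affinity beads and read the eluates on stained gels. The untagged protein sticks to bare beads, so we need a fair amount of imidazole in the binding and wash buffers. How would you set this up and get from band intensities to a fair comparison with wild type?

Base the comparison on how much untagged protein (prey) you recover from a fixed input of tagged protein (bait). It is tempting to divide by the bait band, but imidazole washes some bait away, and bound prey can lessen that loss. Division then multiplies a mutant's relative binding by (bait recovered with wild type) / (bait recovered with mutant), concealing part of its defect.

1. Use identical bait input, bead volume, washes and fraction loaded throughout.
2. Test several prey doses if you can. Include bait alone, and every prey without bait at every dose. Repeat the experiment independently.
3. Turn both bands into pmol, using standards of each protein on the same gel.
4. Calculate bound prey = prey with bait − prey without bait. If you need a per-bait number, use the amount of bait you added.
5. At each matched dose, calculate relative binding = bound mutant / bound wild type.
6. Display recovered bait next to these results, with the bait-only control.
7. Let that display settle the most important decision. If bait shifts consistently with dose or variant, it cannot serve as a loading control, and you should rely on replicates to deal with handling variation. The prey-to-bait ratio then tells you only the composition of what stayed behind. A rise confined to wild type is itself supporting evidence of binding. If bait merely scatters around the control, dividing by it is reasonable and may reduce noise.
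8. Work out the comparison with and without division to see how much the choice matters.
9. Verify defects by another means of capture, such as immobilizing biotinylated prey. Their size may differ in that format.

Present the values as semiquantitative, since they reflect retention as well as complex formation and are not affinities. Neither the cause nor the frequency of prey-dependent retention is established, so your own bait-only control must be the guide.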